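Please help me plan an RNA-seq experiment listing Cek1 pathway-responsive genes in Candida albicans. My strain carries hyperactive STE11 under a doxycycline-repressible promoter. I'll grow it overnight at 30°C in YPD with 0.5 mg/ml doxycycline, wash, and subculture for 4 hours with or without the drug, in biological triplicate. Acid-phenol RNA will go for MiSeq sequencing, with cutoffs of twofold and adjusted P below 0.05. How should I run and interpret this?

The comparison is meant to isolate STE11 expression, but it also compares cells in doxycycline with cells recovering from it. Whether that matters depends on dose. The stated 0.5 mg/ml is 500 µg/ml, roughly ten to a thousand times the concentrations used to repress such promoters. At this level, doxycycline can chelate substantial iron and other metals and may impair mitochondrial function. Twofold changes in iron uptake, respiration, sterol and stress genes are plausible. Because iron limitation also affects the cell wall and Cek1 signalling, some drug effects could look convincingly like pathway targets, and they would pass the statistical cutoffs.

The dose also threatens induction. Carrying over just 0.1% leaves 0.5 µg/ml, which can still repress the promoter, and drug held inside cells adds to that. Four hours allows only a few doublings for dilution, followed by Ste11 synthesis and downstream transcription. The washed culture could therefore remain partly or wholly switched off while still yielding many differentially expressed genes.

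As written, the experiment would give a mixture of drug-withdrawal and possibly STE11 responses. First check whether 0.5 µg/ml was intended. Titrate to the lowest dose that represses, wash thoroughly, and confirm by time course that STE11 RNA and phosphorylated Cek1 have risen by four hours. Then run the parental strain, carrying the transactivator but lacking the hyperactive allele, through the identical regimen in triplicate, harvesting at matched density. Apply the cutoffs to the strain-by-doxycycline interaction, and check that the MiSeq output provides roughly five million reads or more per sample, using extra runs if needed.

Genes passing that test can be called responsive to hyperactive Ste11, including indirect targets. Calling them Cek1-dependent requires showing that the response is lost in a cek1 deletion carrying the same allele.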